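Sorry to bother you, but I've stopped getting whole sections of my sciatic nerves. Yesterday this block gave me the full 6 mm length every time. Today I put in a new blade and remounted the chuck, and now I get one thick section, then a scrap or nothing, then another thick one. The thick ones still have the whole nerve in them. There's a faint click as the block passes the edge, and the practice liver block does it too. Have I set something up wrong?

It's no bother, and your nerve block is almost certainly fine. Alternating sections with a click, on both blocks, usually mean something is loose, so the block or blade gives way on one pass and cuts double on the next. Lock the handwheel, cover the blade and check these in order:

- The blade may not be clamped flat, which is my best bet since the liver does it too. Remove it, brush ice and debris from the slot and pressure plate, check that two blades aren't stuck together, and reclamp it firmly.
- The specimen head or blade holder may be unlocked. Seat the chuck fully, tighten its clamp, the orientation lock and the holder's base levers, then check that nothing rocks.
- The clearance angle may have shifted, letting the block rub behind the edge. Return it to yesterday's setting, or the manufacturer's recommendation, and increase it a degree at a time if needed.

Test on the liver after each change, ignoring the first few cuts. If the click persists, lift the anti-roll plate to see whether it's catching the block, then try another blade. After that, ask whoever maintains the cryostat to check the clamp and advance.

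Once you get ten even sections, retract the head, refit the nerve and realign before approaching slowly, since a small tilt could cost you the full 6 mm.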